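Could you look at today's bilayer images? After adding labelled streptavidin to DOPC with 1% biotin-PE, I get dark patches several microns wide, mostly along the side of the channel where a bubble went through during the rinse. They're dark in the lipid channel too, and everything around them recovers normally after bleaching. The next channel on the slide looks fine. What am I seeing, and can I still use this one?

Those are almost certainly holes where the bubble stripped off the bilayer. An air-water interface peels lipid from glass, which explains both their position and the loss of both labels. Normal recovery around them means the remaining membrane is healthy.

I'd use the neighbouring channel for anything quantitative or involving cells, since exposed glass adsorbs protein and gives cells somewhere to stick. The damaged one is still fine for local imaging or FRAP well away from the bubble track. Block it with 1 mg/mL BSA for 20 to 30 minutes before adding more protein. Fresh vesicles can fill holes before coating, but now that streptavidin is on, biotinylated ones would dock all over the surface.

Next time, bring buffers to working temperature and degas them, as cold buffer releases gas when it warms. Keep the ports topped up, join tips or tubing liquid to liquid, and stop pipetting before the tip empties. A quick look at the lipid fluorescence before adding streptavidin lets you catch damage while it's still repairable.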